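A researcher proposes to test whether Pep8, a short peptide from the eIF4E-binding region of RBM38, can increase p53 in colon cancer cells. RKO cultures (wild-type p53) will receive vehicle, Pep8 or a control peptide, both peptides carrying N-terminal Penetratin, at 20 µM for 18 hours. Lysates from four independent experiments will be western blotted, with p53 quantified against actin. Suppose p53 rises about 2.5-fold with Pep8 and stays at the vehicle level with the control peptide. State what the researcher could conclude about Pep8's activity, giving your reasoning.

Let's follow an RKO cell through the treatment. Within minutes, cationic Penetratin binds its surface, and over the next hours peptide enters, largely through endosomes, with some reaching the cytosol. At 20 µM, that could stress membranes, and wild-type p53 responds to many stresses. Could we simply be seeing the cost of delivery? The control cells receive the same carrier at the same dose for the same time, and their p53 stays at the vehicle level, so delivery alone cannot reasonably explain a 2.5-fold rise.

Next we wait 18 hours while proteases degrade the peptide. Unstressed p53 turns over in tens of minutes, so an early response could fade before harvest. That would tend to hide an effect, and we still see one. At harvest, a brief wash before lysis gives the cell little time to change its p53, and all groups share that handling. Actin would have to fall by about 60% specifically with Pep8 to manufacture the ratio, which would be obvious with equal protein loading.

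We can therefore conclude that Penetratin-delivered Pep8 raises p53 protein about 2.5-fold in RKO cells under these conditions, and that the effect depends on the Pep8 sequence. This fits the idea that Pep8 disrupts RBM38 binding to eIF4E and relieves repression of p53 translation. The blot measures abundance, however, so it does not distinguish faster synthesis from slower degradation or establish RBM38 dependence. Those further claims would need measurements of new p53 synthesis and a comparison in RBM38-deficient cells.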